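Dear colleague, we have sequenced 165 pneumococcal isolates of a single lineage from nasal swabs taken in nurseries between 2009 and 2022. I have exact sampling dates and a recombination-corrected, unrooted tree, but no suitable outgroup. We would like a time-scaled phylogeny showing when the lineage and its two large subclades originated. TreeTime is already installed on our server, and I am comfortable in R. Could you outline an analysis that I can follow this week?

I would use a program that estimates the root as part of the dating, because that choice matters most here. TreeTime, like ape's rtt, roots by root-to-tip regression, which disregards the ancestry your isolates share. When it picks wrongly, branches get time spans that their substitutions cannot support. Allow for somewhere between one and two such analyses in five failing diagnostics under a valid strict clock, compared with at most about one in twenty for joint fitting. With a known root, the choice of program makes little difference to passing.

1. Look at the regression for temporal signal only. A tight line validates neither root nor clock.

2. Make sure branch lengths are substitution counts, then run BactDating with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. You could equally use treedater or LSD with root search enabled. Should you need TreeTime later, hold this root fixed, bearing in mind that this combination has not been benchmarked.

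3. Run DiagnoDating's posterior predictive check, which simulates substitutions along your dated tree. Compare four summaries with the real ones: the mean, variance and maximum of branch lengths, and the fraction of total length on internal branches. Adjust the p-values for false discovery rate.

4. Obtain posterior trees for the residual check, as a single best tree gives residuals with too little spread. BactDating supplies them. For treedater or LSD, multiply the fitted durations by the rate and pass that tree through a short BactDating run, using a continuous strict clock with fixed clock and coalescent rates.

5. On each branch, let F be the Poisson cumulative distribution with mean rate × duration, and l the observed count. Draw u uniformly from F(l−1) to F(l). Apply the Anderson-Darling test to qnorm(u) against N(0,1) for each tree, and report the median p-value.

6. Treat p < 0.05 as a failure. If it follows regression rooting, refit jointly and see whether the root moves. If it persists, inspect the most extreme branches and consider leftover recombination, varying rates, population structure or insufficient temporal signal.

My failure figures rest on idealised simulations and may differ for your population or software version. They do not tell you how wrong a date might be, and clean diagnostics cannot guarantee that it is right.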